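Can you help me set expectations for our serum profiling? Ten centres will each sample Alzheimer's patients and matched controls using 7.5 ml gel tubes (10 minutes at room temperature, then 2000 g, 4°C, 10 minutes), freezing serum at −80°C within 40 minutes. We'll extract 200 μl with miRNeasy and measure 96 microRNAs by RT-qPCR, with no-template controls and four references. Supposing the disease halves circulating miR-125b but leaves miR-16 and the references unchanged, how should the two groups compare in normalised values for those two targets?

Our signal is a halving, or one PCR cycle, so let's size the competing effects against that.

Red cells are rich in miR-16. Blood holds roughly five billion per millilitre, so lysing even 0.1% releases the contents of five million and could noticeably raise it. To shift the group comparison, though, haemolysis must differ systematically between patients and controls, or add enough miR-125b to mask the disease effect. Background equal to the control level would turn 0.5 into 0.75, but red cells carry far less miR-125b than miR-16, and prompt, identical processing makes either problem unlikely.

Next, we allow ten minutes for clotting, whereas ordinary gel tubes need about thirty. We may get late fibrin and variable platelet release in some samples. Both groups share that timing at every centre, so we would expect extra scatter rather than a one-cycle bias. It is worth checking the tubes' specified clotting time, although a full thirty minutes would require extending our freezing window.

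We should expect normalised miR-125b in patients to be about half the control value, with ΔCq about one cycle higher. Normalised miR-16 should be about equal between groups, with occasional high values from haemolysed tubes.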